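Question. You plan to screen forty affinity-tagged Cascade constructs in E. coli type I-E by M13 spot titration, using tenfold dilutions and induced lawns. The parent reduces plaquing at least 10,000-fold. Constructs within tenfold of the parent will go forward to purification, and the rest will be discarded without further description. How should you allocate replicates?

Model answer. Altered proteins are facing a test fitted to the original, which can make modest ability look like none. The vesicle-linking complex CORVET, for example, appears inactive on membranes that satisfy a less demanding relative. Similarly, weak Cascade variants can give no phage protection, probably because repeated infection masks it, and separating them from dead ones takes transformation of pre-induced cells with target, escape and empty plasmids.

That confusion may well occur among these forty, but it matters only if weak and dead constructs have different fates. Here both are discarded, so the shortlist is unchanged.

Proceed with spotting. Titrate each construct from three independent cultures, with parent and no-spacer lawns each day, and spend any further replicates on those near the tenfold boundary.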